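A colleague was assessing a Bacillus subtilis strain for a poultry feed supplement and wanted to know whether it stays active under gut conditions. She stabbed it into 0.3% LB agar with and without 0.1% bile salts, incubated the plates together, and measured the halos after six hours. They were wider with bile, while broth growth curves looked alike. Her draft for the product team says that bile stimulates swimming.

The draft credits the bacteria with something the gel may have done. Even 0.1% bile salts can soften 0.3% agar, letting unchanged swimmers spread farther. Similar growth does not rule this out.

She should first film cells grown and kept in broth with or without bile, comparing the fraction moving and their speed, which is path length divided by time. This evidence counts most because exposure continues without any gel.

The evidence for softening is qualitative and limited to one preparation, so she should check hers. She can pour bile plates with 3.0, 3.5, 4.0 and 4.5 g agar per litre and find where identical beads sink as far as in the control, using the same time and assay temperature. She should repeat the assay at that concentration and its neighbours, with and without bile, since pores may still differ.

She can also wash bile-grown and untreated mid-log cells, immediately inoculate bile-free plates, and measure early, although a response that fades could be missed. For now, the draft should report increased spreading of unresolved cause.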